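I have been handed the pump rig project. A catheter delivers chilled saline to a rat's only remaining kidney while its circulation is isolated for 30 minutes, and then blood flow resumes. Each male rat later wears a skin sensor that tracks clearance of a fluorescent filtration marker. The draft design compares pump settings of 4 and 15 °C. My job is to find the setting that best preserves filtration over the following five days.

I notice that both arms replace blood with saline, and using a pump does not change that. Saline can be similarly harmful at both temperatures, so I could get matching clearances and wrongly conclude that both settings protect. A kidney left warm and blood-filled for this long suffers only mild injury and might outperform either.

So I need to vary the fluid. I will run saline and histidine-tryptophan-ketoglutarate preservation solution at each temperature, with matched volume, pressure and ischemia time. I expect the preservation solution at 4 °C to be the best of the four, though I cannot assume it will beat no flush.

I also need shams, a plain warm clamp group, and a clamped group with catheter placement and repair but no infusion. I will record clearance, creatinine and urea at baseline and on days 1, 3 and 5, and examine necrosis as the clamp group recovers.

The supporting evidence is modest, and laboratories do not all agree. I will pilot these comparisons on our rig, with two-sided tests, before recommending a setting.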